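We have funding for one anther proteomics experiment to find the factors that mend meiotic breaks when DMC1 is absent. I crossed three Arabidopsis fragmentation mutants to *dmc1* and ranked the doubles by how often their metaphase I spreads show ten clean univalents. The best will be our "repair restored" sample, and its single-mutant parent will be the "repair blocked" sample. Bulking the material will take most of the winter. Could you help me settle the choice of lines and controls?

Choosing from that ranking could leave you comparing two repair-defective samples while calling one of them restored. A univalent can look clean and still be broken, so even your best line might fragment in nearly every cell later on. Establish the labels before you bulk anything.

1. Rank the lines again at anaphase II to early telophase II, when sisters have separated. Find roughly 50 or more cells per genotype across several plants, including wild type, *dmc1*, each parent and each double. Keep metaphase II apart, since centromeric cohesion persists there.
2. Record bridges and fragments per cell, and grade severity. Two lines can both have damage in every cell yet differ greatly in its amount.
3. Score metaphase I and anaphase I separately for univalents, tangles, bridges and fragments. Uneven distribution of whole chromosomes is expected without DMC1 and does not count as damage.
4. Calculate fragmented cells divided by scored cells for each plant and stage. Using plants as replicates, compare each double with its two singles. A steeper rise between divisions than in *dmc1* suggests that your original ranking missed breaks.
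5. Count seeds per silique. A fully rescued line should come close to the modest yield of *dmc1*.
6. Confirm that breaks form in the leading candidate, for example by staining prophase cells for a break marker.

Commit to proteomics only with a double whose late fragmentation stays near *dmc1* and whose breaks are confirmed. Include *dmc1* and wild type as controls. If none qualifies, redefine the project as a study of partial suppression, since some breaks may still be repaired. Removing RAD51 or XRCC3 would test whether that improvement requires recombination.

Cohesion is the likely reason for the concealment, but direct evidence is lacking, and the gap may differ among your lines. Measure it in each one.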